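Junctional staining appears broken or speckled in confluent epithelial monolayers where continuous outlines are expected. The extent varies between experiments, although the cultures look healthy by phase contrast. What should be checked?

Check fixation and the handling just before it first. When healthy monolayers give broken outlines that vary between experiments, the junctions are usually being disturbed or poorly preserved during preparation. I would work through these in order:

1. Check the washes before fixation. Calcium-free PBS can loosen cadherin contacts within minutes, so small timing differences matter. Rinse once in warm PBS containing calcium and magnesium, or fix directly, and never let the cells dry.

2. Match the fixative to the antigen. Claudins and occludin often stain better after methanol at -20°C for 5 to 10 minutes. ZO-1 and E-cadherin usually work with fresh 2 to 4% formaldehyde for 10 to 15 minutes at room temperature. Time it, since longer fixation can mask epitopes.

3. Standardize permeabilization. Too little gives patchy access and too much extracts membrane proteins. Start with 0.1 to 0.2% Triton X-100 for 5 to 10 minutes after formaldehyde. On filters, apply antibody from both sides.

4. Allow the junctions to mature. Newly confluent cells often have punctate contacts, so keep seeding density, passage range and feeding consistent, and wait at least three days after confluence, longer for Caco-2.

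5. Check the imaging and antibodies. Junctions weave in and out of a single confocal plane, so project a stack taken at 0.3 to 0.5 µm steps. If speckles also appear away from cell borders, spin the antibodies at 12,000 g for 10 minutes and run a secondary-only control.

The quickest test is to take a stack of an existing bad slide, then split sister coverslips between your usual protocol, direct formaldehyde fixation and methanol. Co-stain a second junctional protein. If it is continuous where yours is broken, suspect your epitope or antibody, and try another clone. If both are broken under every condition, try older monolayers, test for mycoplasma and check the serum lot. Electrical resistance or dextran flux on filters will show whether the barrier is really impaired.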